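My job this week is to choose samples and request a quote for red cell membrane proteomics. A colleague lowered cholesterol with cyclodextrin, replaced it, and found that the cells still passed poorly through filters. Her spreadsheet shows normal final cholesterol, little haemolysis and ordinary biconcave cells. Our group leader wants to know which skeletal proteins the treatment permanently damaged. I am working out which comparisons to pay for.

Before spending anything, I need grounds for blaming proteins. The plan assumes the lipids are back as they were, but replacing all the cholesterol can leave its rim domains missing and filtration impaired. Biconcavity survives that loss, and osmotic or calcium tests could also reassure me falsely.

I will book the confocal first.

1. I need new blood, with untreated, depleted and repleted portions per donor, because domains disappear in the cold store.
2. I will repeat the assay on washed-cell extracts, looking for removal and replacement without overloading.
3. I will centrifuge mCherry-D4, which binds cholesterol without lysis, in medium plus 1 mg/mL albumin (20,000 g, 10 minutes) to discard clumps. Usable filipin staining would spoil cell shape.
4. I will stain living cells in suspension (0.55 µM, 20 °C, 25 minutes) and wash them carefully.
5. At a fixed temperature, I will settle them on poly-L-lysine for four minutes, renew the medium, wait four minutes for spreading, and image straight away.
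6. I will locate central domains on another attached portion with BODIPY-sphingomyelin (0.75 µM, 15 minutes).
7. I will score edge and centre domains per visible face, checking placement on unspread cells in uncoated chambers. Overall signal only shows binding.

My pass rule is that content, domain numbers and the rim-to-total ratio all lie within ranges chosen in advance from untreated replicates. There is no validated standard to borrow.

If the cells pass and still filter badly, proteomics becomes easier to justify. If only content and central domains return, I will report that protein damage is unestablished and try other add-back conditions. With haemolysis, volume and shape confirmed normal, those cells would also help distinguish cholesterol quantity from organization.

Missing domains would not prove the cause. Evidence is slight, from one regimen and 1.2 µm filters at room temperature. Fewer domains exist at 37 °C, and D4 itself might affect their location.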